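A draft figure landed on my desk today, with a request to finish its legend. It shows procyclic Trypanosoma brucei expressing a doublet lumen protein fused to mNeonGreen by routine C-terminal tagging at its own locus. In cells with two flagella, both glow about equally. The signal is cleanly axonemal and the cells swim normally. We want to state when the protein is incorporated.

I'm tempted to write "during assembly", but a late protein can give this picture once tagged C-terminally. Our cassette replaces the 3′ untranslated region (UTR), which often controls expression in trypanosomes, and the tag might disturb interactions that delay entry. Localisation can survive such a change. Normal swimming is little comfort, since most microtubule inner proteins are individually dispensable for swimming speed.

The most useful addition is an N-terminal mNeonGreen line with its native 3′ UTR. In both lines I'll pick cells with two kinetoplasts and one nucleus, taking the posterior flagellum as new. I'll calculate new over old background-subtracted intensity per micrometre and plot that against new flagellum length.

Two plots near one would support incorporation during assembly. If only the N-terminal plot falls below one, I'll suspect masked late addition and test wild-type cells with an antibody. The artefact is known qualitatively from two ponticulus components, so I can't estimate its likelihood here.

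Meanwhile, my legend will read: "The fusion enters growing axonemes. Later incorporation of the native protein remains possible."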